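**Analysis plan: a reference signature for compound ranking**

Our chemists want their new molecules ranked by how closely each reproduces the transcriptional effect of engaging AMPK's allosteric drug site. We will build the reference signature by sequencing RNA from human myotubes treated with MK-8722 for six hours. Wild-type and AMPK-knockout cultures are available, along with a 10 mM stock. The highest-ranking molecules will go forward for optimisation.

The customary first move would be to apply 10 µM and keep every gene whose response disappears in the knockout. However, that concentration can impair respiration and activate AMPK through AMP. Genes responding by this route also fall silent in the knockout, so our ranking could reward molecules that harm mitochondria.

**Dose selection.** Before sequencing, we will test 0.1, 0.3, 1, 3 and 10 µM for six hours in the study medium, alongside vehicle and phenformin as an energy-stress control. We will blot phospho-ACC, phospho-raptor and phospho-Thr172. The signature will come from the lowest concentration that strongly phosphorylates both substrates while leaving Thr172 close to vehicle. We anticipate about 1 µM or less.

**Verification.** An increase in Thr172 will prompt an oxygen consumption measurement, since it could reflect either stress or protection from phosphatases. The expected window rests on short exposures in few cell types and has not been established for transcription, so our own titration takes precedence.

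**Ranking.** Each candidate will be titrated separately before comparison with the signature, because the window differs between compounds.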